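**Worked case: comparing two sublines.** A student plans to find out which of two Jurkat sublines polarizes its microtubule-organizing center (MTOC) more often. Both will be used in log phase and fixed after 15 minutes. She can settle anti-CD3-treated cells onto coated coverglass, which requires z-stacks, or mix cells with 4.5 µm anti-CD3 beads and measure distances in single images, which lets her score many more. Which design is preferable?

The designs differ in whether the cell can relocate the point from which distance is measured. A fixed surface always marks the cell's boundary. A small free object marks it only until it is enclosed, after which accidental closeness to internal structures becomes much likelier.

For a bead just inside a Jurkat-sized cell, rough geometry puts a random point within 2 µm of its surface 20–40% of the time, against 3–5% for a bead outside. The actual scoring error is unmeasured, but the subline that takes up more beads could be declared the better polarizer. Scoring more cells would only add confidence to that mistake.

She should choose the coverglass, since Jurkat cells can engulf anti-CD3 beads too efficiently for uptake to be treated as an occasional exclusion. The glass is coated with 25 µg/ml anti-mouse IgG for one hour at 37°C. Cells receive 1 µg/ml mouse anti-CD3 for 20 minutes on ice, settle for 15 minutes at 37°C, and are fixed and stained with phalloidin and rabbit anti-tubulin. She should image at least 70 per subline at 0.2 µm steps and count those with a centered MTOC at the glass. As the sublines may flatten differently, she should also report MTOC height as a fraction of cell height.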